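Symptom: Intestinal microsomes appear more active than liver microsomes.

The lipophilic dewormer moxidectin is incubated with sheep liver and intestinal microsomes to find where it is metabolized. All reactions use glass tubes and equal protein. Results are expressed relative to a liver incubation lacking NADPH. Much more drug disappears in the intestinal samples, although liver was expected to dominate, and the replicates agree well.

Possible cause: The intestinal preparation may simply yield less recoverable drug. Such differences can reach tens of percentage points despite glass and equal protein, enough to explain all the apparent intestinal metabolism. Tight replicates cannot exclude this bias. Adsorption is suspected, but the evidence is sparse and the mechanism unsettled.

Test: Incubate both tissues with and without NADPH, beside a blank containing no microsomes. Extract identically, and check initial and later recoveries against the dose added. Unequal recovery without NADPH shows that the tissues need separate baselines.

Remedy: Using values from one tissue at a time, subtract parent with NADPH from parent without it, divide by starting parent and multiply by 100. A difference inside replicate scatter is unresolved. When background or noise competes with that difference, make metabolite formation the main readout, using authentic standards and background correction.

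Existing results: Without an intestinal control or metabolite measurements, list intestinal percent recovery alone and say that the fraction metabolized is undetermined. Withdraw the liver-corrected figure, even from preliminary reports.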